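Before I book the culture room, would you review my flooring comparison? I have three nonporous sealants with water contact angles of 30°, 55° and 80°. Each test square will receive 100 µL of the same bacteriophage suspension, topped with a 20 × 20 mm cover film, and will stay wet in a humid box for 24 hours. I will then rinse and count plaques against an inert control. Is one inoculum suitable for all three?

One inoculum is suitable. Contact angles as different as yours matter when uncovered drops find their own size and then dry. The more wettable surface ends up with fewer infectious units on each square millimetre, and it usually dries earlier, so several things change along with the material.

In your assay the cover film sets the area. Every sealant has 100 µL beneath 400 mm², or 0.25 µL/mm², and multiplying that by your titer per microlitre gives the same density for all three. The samples also stay wet, which removes drying speed from the comparison. Tailoring the concentration to each sealant would only introduce a difference.

As you normally would, see that the liquid fills the space under each film without escaping. Rinse a set immediately to establish recovery, and confirm that your rinse stops any antiviral activity. At 24 hours, subtract each sealant's mean log titer from that of the inert control and give a confidence interval. Book the room and rank the sealants by those log reductions.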